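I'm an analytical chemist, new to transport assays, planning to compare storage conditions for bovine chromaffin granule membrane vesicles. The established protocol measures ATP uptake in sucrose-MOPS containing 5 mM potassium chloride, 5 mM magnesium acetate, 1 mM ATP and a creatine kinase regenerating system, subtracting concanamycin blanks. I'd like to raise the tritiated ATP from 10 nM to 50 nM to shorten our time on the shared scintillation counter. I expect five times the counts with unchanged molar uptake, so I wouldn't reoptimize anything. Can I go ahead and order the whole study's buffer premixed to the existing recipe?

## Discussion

Does the extra tracer change the substrate concentration? You are adding 40 nM to 1 mM ATP, a rise of 0.004%. Neither the transporter nor the proton pump should notice. Free magnesium and the load on the regenerating system stay essentially the same. Specific activity rises fivefold, so the same molar uptake should give five times the counts.

What else comes in with the label? Tritiated ATP is often supplied in aqueous ethanol, and enough ethanol can make vesicles leak protons. Suppose your stock is a typical 1 mCi/mL at 30 Ci/mmol. That is about 33 µM, so it would make up 0.15% of the assay. Even a stock that is half ethanol gives under 0.1%. I wouldn't expect that to matter.

Could it disturb the low chloride? Chloride influences both the membrane potential and the nucleotide transporter, so it deserves a thought. But so little stock should add negligible salt beside 5 mM. You are also keeping the recipe that already works for these vesicles.

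Will the blanks grow? Yes, nonspecifically retained label should rise about fivefold too. The ratio of uptake to blank stays similar, and the concanamycin subtraction still applies. You should reach the same counting precision in roughly a fifth of the time. Pipetting and filtration scatter won't improve.

Might the change bias the storage comparison? I see no route for that. Damaged and intact vesicles both meet practically the same chemistry as before. Creatine kinase treats labeled and unlabeled nucleotide as it did at the lower tracer level.

I'm confident your expectation is sound, and I see no need to reoptimize. Order the buffer premixed to the existing recipe. Add ATP and the regenerating system on the day as usual, and use the new specific activity when converting counts to moles.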